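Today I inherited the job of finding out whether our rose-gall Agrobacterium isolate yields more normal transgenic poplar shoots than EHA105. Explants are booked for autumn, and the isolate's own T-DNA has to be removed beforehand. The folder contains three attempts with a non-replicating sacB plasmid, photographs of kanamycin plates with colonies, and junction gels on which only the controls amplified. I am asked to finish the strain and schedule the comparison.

My shoot counts depend on real disarming, and these gels show no integration, so further picking won't help. I'll rebuild on replicating, borderless pVS1, with sacB and eforRed on the backbone and FRT-flanked spectinomycin resistance and GFP between the arms. After checking the parent's sensitivity, I'll grow transformants overnight without drugs, plate on M9 with spectinomycin and 10% sucrose, and keep colonies showing only green. Outside-primer PCR, Flp excision and sequencing follow. The yield is unpredictable, so I'll commit explants only once the strain delivers a reporter without forming galls.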